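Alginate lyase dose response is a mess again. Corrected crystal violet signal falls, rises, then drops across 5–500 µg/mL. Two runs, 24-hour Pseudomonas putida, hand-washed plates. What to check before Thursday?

Check washing first, since P. putida biofilm sloughs easily. If replicates scatter or the bump moves between runs, that's the likely cause. Pipette slowly against the wall, randomise dose positions and skip the edge wells.

If the bump stays at one dose, remake the dilutions and inspect the raw readings and enzyme-only blanks at each concentration. Protein may stain more without bacteria, so subtracting those blanks can create false dips. Replot using one medium + buffer blank throughout, showing enzyme-only wells separately. Add heat-inactivated enzyme, since protein can affect biofilm without catalysis, and read growth before washing.

P. putida can also be dispersing by 24 hours, so before Thursday I'd run two randomised plates with those controls, stopping one at about 8 hours and one at 24. If it's still erratic, confirm the enzyme works on alginate (absorbance rises at 235 nm) and count attached CFU. Alginate is often a minor part of this matrix, so the true curve may be flat.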